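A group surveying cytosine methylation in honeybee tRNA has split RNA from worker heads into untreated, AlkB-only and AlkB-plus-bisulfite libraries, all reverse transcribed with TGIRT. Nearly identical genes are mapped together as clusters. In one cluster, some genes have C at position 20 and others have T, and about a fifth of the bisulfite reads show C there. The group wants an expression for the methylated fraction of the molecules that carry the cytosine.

Most people would divide retention by f, the share of transcripts encoding C. That assumes the other transcripts always read as T.

Follow each kind of molecule into the library. A C-encoding transcript reads as C if it resists conversion, with probability m. A U-encoding transcript may carry acp3U, which survives AlkB and often makes TGIRT insert G into the cDNA. It therefore reads as C with some probability e. Ignoring other miscalls, the two routes add:

R = C/(C+T) ≈ f·m + (1−f)·e

Hence m ≈ [R − (1−f)·e]/f. Plain division overshoots by (1−f)·e/f. If f = 0.5 and e = 0.4, wholly unmethylated RNA gives 20% retention, which division turns into 40%.

Get both inputs from the AlkB-only library. Assign reads to members by differences outside position 20, since miscalled reads mimic the C variant. Their shares give f, and C/(C+T) among U-encoding members gives e.

Call m5C only if R clearly exceeds (1−f)·e or retention persists in independently assigned C-encoding reads. Otherwise report probable misincorporation at a modified uridine. Confirming acp3U needs independent evidence, such as mass spectrometry.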